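Briefly removing calcium is meant to open CALHM channels, so that they reveal themselves by releasing ATP. It works for CALHM1, but shows nothing for CALHM6, even in immune cells rich in it. CALHM6 probably waits inside the cell until activation brings it to the surface.

Plant biologists meet something similar when mapping chloroplast proteins. In leaf cells incubated in darkness, a membrane protein can linger in the chloroplast's fluid interior and be assigned there, probably because light powers its insertion. Both routines seem to leave the cell in a state that doesn't allow delivery.

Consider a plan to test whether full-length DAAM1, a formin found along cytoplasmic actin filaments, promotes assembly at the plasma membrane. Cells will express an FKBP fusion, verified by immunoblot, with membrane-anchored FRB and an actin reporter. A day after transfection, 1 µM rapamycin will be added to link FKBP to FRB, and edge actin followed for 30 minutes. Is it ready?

The blot establishes supply, while the question depends on position, and a protein stranded elsewhere gives no signal. Like calcium removal, rapamycin is a trigger that presumes an available protein. The intact actin network, like darkness, is probably the condition that prevents arrival. Expect little DAAM1 at the edge, and a flat trace easily misread as autoinhibition. Waiting until the next day improves recruitment but is toxic.

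The plan needs a release step. Unlike light for the leaf cells, this treatment must be withdrawn before the measurement, because it blocks actin assembly. Add 500 nM latrunculin A alongside the rapamycin, and watch every minute for roughly 15–20 minutes, until actin foci form and DAAM1 lines the membrane. Rinse three times in three minutes with warm medium containing 1 µM rapamycin, and begin recording regrowth immediately.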